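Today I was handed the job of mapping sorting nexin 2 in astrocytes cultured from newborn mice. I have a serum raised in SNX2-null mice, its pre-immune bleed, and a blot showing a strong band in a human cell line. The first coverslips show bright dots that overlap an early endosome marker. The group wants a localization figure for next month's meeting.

My first need is evidence that these astrocytes make SNX2, since a human line cannot answer that. SNX1 also sits on endosomes, so if it dominates here, weak binding to it could give me exactly these dots. I cannot count on the immunized mice having stayed tolerant to their own SNX1, and the pre-immune bleed predates any response they made.

I will load 25 µg of astrocyte lysate beside an SNX2-rich mouse tissue and probe for SNX2 and its relatives. Each blot gets about 2–8 ng of purified standards, adjusted to bracket my signals. I will identify the bands by seeing which knockout removes each one in a tissue that makes both proteins.

Then I will stain normal, SNX2-null and SNX1-null astrocytes together. Dots that remain without SNX2 are something else, and losing them without SNX1 would identify the source. Cross-reaction would mean adsorbing against SNX1 and validating again. Undetectable SNX2 would mean choosing other cells, although traces might still be present. Meanwhile, my slide will say only that the serum labels endosomes.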